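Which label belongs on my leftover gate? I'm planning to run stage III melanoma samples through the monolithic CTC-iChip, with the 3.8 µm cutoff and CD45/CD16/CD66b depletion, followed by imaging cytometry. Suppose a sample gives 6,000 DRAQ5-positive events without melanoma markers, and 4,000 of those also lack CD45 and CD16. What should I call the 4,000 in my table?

Most people would write "erythroblasts," but DRAQ5 does not show that a cell is intact. In melanoma blood enriched this way, bare nuclei make up roughly half of the nucleated background and far outnumber erythroblasts, so expect them to account for most of your leftover gate.

Add concanavalin A, glycophorin A and CD41 to the panel. First enter events positive for concanavalin A and negative for CD45/CD16, glycophorin A and CD41 as bare nuclei. Then reserve the erythroblast row for glycophorin A-positive events lacking the other three stains.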